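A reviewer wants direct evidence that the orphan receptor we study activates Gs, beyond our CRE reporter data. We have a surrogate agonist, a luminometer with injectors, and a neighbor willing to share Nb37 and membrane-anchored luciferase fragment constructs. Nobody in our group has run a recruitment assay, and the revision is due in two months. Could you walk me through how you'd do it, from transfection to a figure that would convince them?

I'd measure agonist-driven Nb37 recruitment to the membrane and show that it requires both your receptor and Gs. Check that the constructs carry complementary fragments, and request Gαs-knockout cells now.

Assuming NanoBiT, transfect HEK293 cells in six-well plates with about 100 ng of each sensor plasmid and 10, 50 or 250 ng of receptor, topped up to 1 µg with empty vector. If the signal is weak, add untagged Gαs, Gβ and Gγ. Establish the assay first with the beta2 receptor and 10 µM isoproterenol.

After 24 hours, replate 30,000 to 50,000 cells per well in solid white 96-well plates. The next day, switch to HBSS with 20 mM HEPES. Nb37 can also respond to Gq/11 activation, which your orphan may trigger, so pretreat half the wells for 30 minutes with the Gq/11 inhibitor YM-254890 (1 µM, kept in throughout) and half with matched DMSO. Add furimazine and let the signal settle for 15 minutes. Record two minutes of baseline, inject agonist gently, and read for 15 minutes. Normalize to each well's baseline, then to injected vehicle with matched DMSO and the same pretreatment.

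Show time courses with and without inhibitor, an eight-point concentration-response curve, and a control panel with no receptor, beta2, Gαs knockout and rescue. Your evidence for Gs is the response that survives the inhibitor and disappears in the knockout. Use at least three independent transfections, plotted individually.

Allow two weeks for optimization and three for replicates. If beta2 works but your receptor doesn't by week three, check surface expression and move to a Gs dissociation BRET assay. Mini-Gs recruitment is often easier, but shows coupling rather than activation.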